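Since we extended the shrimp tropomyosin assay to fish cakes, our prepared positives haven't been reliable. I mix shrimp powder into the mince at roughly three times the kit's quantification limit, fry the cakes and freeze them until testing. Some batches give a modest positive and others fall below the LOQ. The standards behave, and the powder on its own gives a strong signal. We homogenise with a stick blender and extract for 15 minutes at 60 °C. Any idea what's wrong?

Most likely your spike is too close to the LOQ. Recovering 30 to 50% from a cooked food is quite plausible, and that leaves you at 0.9 to 1.5 times the limit, where ordinary variation decides the result. I'd make the routine positive at ten times the LOQ, then work through these:

1. The powder may be unevenly spread. Premix it into a dry ingredient in stages, blend that into the mince, and grind whole cakes, crust included, in a food processor.
2. Frying may reduce extraction. Tropomyosin is fairly heat stable but can get trapped in cooked protein. Standardise frying time and temperature, and try 30 minutes of shaking in prewarmed buffer, or the kit maker's extraction for processed foods.
3. The spike may be lower than you think. Calculate it from the powder's measured response, in the kit's units.

To separate these, test five portions each of raw mince and fried cake from one batch at the higher level, correcting for weight change. Scatter in the raw portions means mixing, while a drop after frying means cooking loss. Also spike a blank cake extract, and dilute further if that reads low.

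Recovery from cooked food may be lower at trace levels than in your stronger positive, so check it in cakes spiked before frying at levels around your intended reporting limit. If recovery stays poor, establish a higher reporting limit for fish cakes or try another kit. Until then, treat low-level negatives in this matrix as unconfirmed.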